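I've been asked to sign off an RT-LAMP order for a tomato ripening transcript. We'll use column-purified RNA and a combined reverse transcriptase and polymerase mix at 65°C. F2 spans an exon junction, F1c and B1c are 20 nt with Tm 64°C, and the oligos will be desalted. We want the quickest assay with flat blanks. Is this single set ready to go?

I pause at pieces that pair within their own strand but carry a Tm meant for two free strands. Being attached to the partner probably lets them manage with fewer bases, and any surplus may feed side reactions. Once the RNA is copied, my F1c and B1c form hairpins as in any LAMP. I could be locking in avoidable delay and background.

I'll widen the order first. With DNA templates, cutting both stems to around 12-17 nt often helps. With this enzyme mix that is only a suspicion, which a ladder will test. I'll take bases off both 5′ ends to make pairs near Tm 57, 52, 47 and 40°C, changing nothing else. Each gets replicate RNA positives and blanks for 90 minutes, and I'll keep the fastest of those with the quietest worst blank.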